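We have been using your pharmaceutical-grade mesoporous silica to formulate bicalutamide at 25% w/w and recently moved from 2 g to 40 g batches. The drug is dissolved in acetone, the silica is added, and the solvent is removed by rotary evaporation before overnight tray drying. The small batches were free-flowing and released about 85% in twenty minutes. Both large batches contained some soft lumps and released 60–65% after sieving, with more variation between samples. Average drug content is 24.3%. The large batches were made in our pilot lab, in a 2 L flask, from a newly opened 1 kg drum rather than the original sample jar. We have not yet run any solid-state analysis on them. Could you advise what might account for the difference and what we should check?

The likeliest cause is uneven drying at the larger scale. As acetone leaves a deep bed or a cake on the flask wall, it carries bicalutamide to the surface, where it can crystallize and bind particles into lumps. A powder still damp when transferred to trays can do the same. This would explain slow, variable release despite a nearly correct average assay.

Run powder diffraction, DSC and assay on lumps and fines separately, alongside a good small batch. Drug-rich lumps with reflections or a melt near 193 °C would confirm it. Check residual acetone too.

Also compare the two evaporators' settings. A deeper vacuum in the pilot lab would make the slurry colder even with the same bath, and the drug may then crystallize before entering the pores.

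The drum is a less likely cause, through moisture or a lot difference. Compare certificates and loss on drying, then make 2 g batches from the drum and jar side by side. If both perform well, the process is responsible. If only the drum fails, dry that silica overnight at 120 °C and repeat, and send us both lot numbers if the difference remains.

For the next 40 g batch, use a baffled flask and continue until the powder flows freely before vacuum drying in a thin layer. Consider boiling off the acetone at atmospheric pressure (56 °C, vented) to keep the drug dissolved longer. This isn't established for bicalutamide, so try 2 g first and check purity and release, both fresh and after storage. If lumps persist, spray the solution onto stirred silica in portions below its pore volume, drying between additions, or reduce the loading to 20%.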